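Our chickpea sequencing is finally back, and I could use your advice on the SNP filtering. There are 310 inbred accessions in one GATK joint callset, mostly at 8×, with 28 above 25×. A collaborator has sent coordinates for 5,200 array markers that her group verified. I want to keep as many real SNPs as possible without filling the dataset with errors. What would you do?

Ordinarily you would run variant quality score recalibration with all her markers, which wrongly assumes that your reads measure each one well. Badly called markers distort the model, and demanding high sensitivity pushes the acceptance threshold down to their level. My plan avoids both effects.

First, retrieve her positions from your raw callset and inspect their annotations. Delete markers with QD below 2, FS above 60, MQ below 40 or SOR above 3, provided those boundaries fit your distributions, and tally the rest.

Second, make this shorter list your training resource and your only truth resource, with a Phred prior of 13.

Third, recalibrate all the raw SNPs using DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff. Start with the 99.9% tranche.

Finally, check the outcome, because this has not been widely tested. Produce hard-filtered and full-list versions too, and examine only SNPs not shared by all three. Yours should echo the population clusters and linkage disequilibrium decay of high-confidence calls in the 28 deep accessions. If they look noisy, lower the sensitivity.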